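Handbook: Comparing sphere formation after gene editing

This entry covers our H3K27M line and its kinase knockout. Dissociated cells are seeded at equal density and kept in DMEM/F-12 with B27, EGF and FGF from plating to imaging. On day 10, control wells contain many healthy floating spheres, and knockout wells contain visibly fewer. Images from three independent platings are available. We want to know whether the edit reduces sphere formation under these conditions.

The medium contains no serum at any stage. An early count can mislead when serum makes both genotypes attach and die back, because control spheres may need four to five weeks to reappear. These cultures face no such pressure and the controls have already formed spheres, so use the day 10 images as usual.

1. Set one minimum sphere diameter for all images, so that debris and tiny clumps are excluded consistently.
2. Hide the genotype labels before counting, because borderline objects invite bias.
3. Divide spheres per well by viable cells seeded and multiply by 100. This gives a percentage that can be compared across platings.
4. Average replicate wells within each plating, then compare genotypes across the three platings, since wells from one suspension are not independent.
5. Check sphere size and viable cell number, as slower growth or poorer survival can also lower the count.
6. Report the difference, with its uncertainty, as an effect on sphere formation in stem medium, because that is the condition tested.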